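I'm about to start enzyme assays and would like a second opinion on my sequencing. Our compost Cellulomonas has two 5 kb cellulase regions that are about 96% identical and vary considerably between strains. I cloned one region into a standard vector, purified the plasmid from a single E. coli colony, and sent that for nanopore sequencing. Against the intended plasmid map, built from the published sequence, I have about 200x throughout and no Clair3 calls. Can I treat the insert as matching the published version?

Reads from a whole-plasmid run come from the DNA in the submitted tube, which in your case is a cloned construct plus perhaps a little host DNA. That determines how to read the empty variant file.

Had you sequenced the Cellulomonas chromosome, two long, similar regions with many strain differences would deserve attention. Reads from one could settle on the other, mixing the alleles enough to hide SNPs without disturbing coverage. You would then examine allele proportions, try Medaka, and resolve the regions through their unique flanks before claiming a match.

Your plasmid carries just one of the regions. Its partner is in neither the sample nor the map, so there are no reads to exchange and no alternative place to align them. Standard construct verification will answer your question.

1. Make sure the map holds the published version of the region you meant to clone, in the intended orientation. Every later comparison depends on that file.
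2. Look at the read length distribution. Full-length molecules should agree with the expected plasmid size, and a prominent shorter species would prompt a check for empty vector or a deletion.
3. Verify that the calling model corresponds to the sequencing chemistry and basecaller, and that the job completed. A failed job can also leave no calls.
4. Scroll through the insert and both cloning junctions. You want continuous alignments on both strands, with no large insertion or deletion. Split alignments at the arbitrary start of a circular map are expected.
5. Compare the provider's consensus, if supplied, with your map, and confirm that the promoter, reading frame and any tag are intact.

If everything agrees, record the insert as matching the published sequence, save a glycerol stock of that clone, and begin your assays. The second region in the source organism requires no additional analysis for this purpose.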